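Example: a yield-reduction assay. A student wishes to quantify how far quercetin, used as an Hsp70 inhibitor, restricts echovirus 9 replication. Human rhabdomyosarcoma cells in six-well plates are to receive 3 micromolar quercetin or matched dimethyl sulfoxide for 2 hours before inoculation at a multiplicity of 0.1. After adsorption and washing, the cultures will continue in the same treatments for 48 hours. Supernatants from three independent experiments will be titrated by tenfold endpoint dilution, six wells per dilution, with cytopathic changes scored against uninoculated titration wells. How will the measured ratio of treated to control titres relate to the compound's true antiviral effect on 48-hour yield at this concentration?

Your endpoint responds to infectious virus in the supernatant, so the question is what else could lower the titre or imitate cytopathic change.

Quercetin could damage the producer cells, reducing yield without any specific antiviral action. However, even a twofold drop would require losing roughly half their productive capacity. Appreciable toxicity generally takes tens of micromolar, so that is unlikely at 3 micromolar. A parallel uninfected viability well would document this.

Carried-over quercetin could also protect or injure the titration cells. But echovirus 9 grows well in these cells, and endpoints should lie around a hundred-thousandfold dilution or beyond, leaving picomolar drug at most. That cannot plausibly move the endpoint.

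Finally, 48 hours permits several replication cycles, so delayed cultures might catch up with controls. This could conceal an early slowing, but it would not misrepresent the 48-hour yield you are asking about.

The measured ratio should therefore track the true effect on 48-hour yield without material bias, and an inactive compound would give a ratio near one. Each titre is uncertain by roughly 0.2 to 0.3 log, so a tenfold reduction should be clear while a twofold one may not be. The ratio alone will not establish Hsp70 as the mechanism.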